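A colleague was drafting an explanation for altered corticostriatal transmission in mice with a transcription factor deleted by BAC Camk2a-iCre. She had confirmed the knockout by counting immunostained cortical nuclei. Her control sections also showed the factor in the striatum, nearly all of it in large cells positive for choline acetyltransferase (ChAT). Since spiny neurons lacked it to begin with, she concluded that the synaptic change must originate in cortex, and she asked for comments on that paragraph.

Those large ChAT cells are also targets of her driver, which recombines in approximately 80% of them. Efficient deletion would eliminate some 80–90% of the factor-positive striatal nuclei, even with the interneurons still in place. Because these neurons modulate corticostriatal synapses, her conclusion is premature.

She should measure factor-positive and ChAT-positive densities separately in mutant and littermate striatum. If only the first falls, surviving interneurons have lost the factor. Assigning the effect to cortex would then require selective deletion, for example with locally injected viral Cre.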